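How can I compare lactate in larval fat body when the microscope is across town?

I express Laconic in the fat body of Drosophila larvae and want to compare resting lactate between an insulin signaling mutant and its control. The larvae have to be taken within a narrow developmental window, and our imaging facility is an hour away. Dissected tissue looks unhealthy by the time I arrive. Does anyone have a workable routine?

Try fixing it before you travel. People often assume that metabolite sensors require living cells, but Laconic can retain relative resting differences after brief cold fixation. Transporting deteriorating tissue risks changing the very lactate level you want to measure. The evidence is thin and comes from adult mushroom bodies, so validate fat body first.

Bathe fresh tissue in 40 mM lactate or PBS alone. Fix both sets in ice-cold 4% paraformaldehyde for one duration between 30 and 45 minutes, rinse, mount in the same medium, and transport them cold and dark. Excite near 458 nm, collect donor and acceptor emission, remove background by linear unmixing, and calculate R = YFP/CFP.

Lactate should lower R. If it does, use the shift and the scatter to judge sample size, then process your genotypes identically, with short, equal dissection times and one value per larva. If it doesn't, a null result would be uninterpretable, and you should bring intact larvae to the facility for live imaging. Fixed samples can support a relative comparison, but not absolute concentrations or flux.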